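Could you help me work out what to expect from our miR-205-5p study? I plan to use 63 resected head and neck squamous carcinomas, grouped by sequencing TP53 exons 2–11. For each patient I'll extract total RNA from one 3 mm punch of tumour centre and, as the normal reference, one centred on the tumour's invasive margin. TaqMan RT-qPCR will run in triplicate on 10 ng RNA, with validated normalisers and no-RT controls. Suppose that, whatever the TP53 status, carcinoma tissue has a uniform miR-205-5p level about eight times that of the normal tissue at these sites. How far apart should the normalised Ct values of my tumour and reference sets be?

Expect a gap of roughly one cycle or less, with the tumour set having the lower normalised Ct. An eightfold difference would give three cycles against truly normal tissue, but your reference punch will not be normal tissue.

The question is how much carcinoma that punch contains. A few stray cells in a clear surgical margin would matter little. The invasive margin, however, is where the tumour meets the host tissue, so a 3 mm punch centred there will be roughly half tumour by design.

If normal tissue has a level of 1 and carcinoma 8, an equal mixture of their RNA has a level of 4.5. Your measured ratio becomes 8/4.5, or about 1.8-fold, which is about 0.8 cycles at ideal PCR efficiency. Carcinoma often yields more RNA per volume than the surrounding stroma, and if it supplied three quarters of the RNA, the gap would shrink to about 0.4 cycles. The proportion will vary between patients, adding scatter in both TP53 groups.

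Normalisers, triplicates and no-RT controls cannot correct this, because the tumour miRNA really is in the reference. With 63 pairs you may well detect a difference, but you would greatly underestimate its size.

Take the reference from site-matched mucosa well away from the tumour, such as a clear resection edge, and have a pathologist confirm on an adjacent section that it is free of carcinoma and dysplasia. You should then see about three cycles.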